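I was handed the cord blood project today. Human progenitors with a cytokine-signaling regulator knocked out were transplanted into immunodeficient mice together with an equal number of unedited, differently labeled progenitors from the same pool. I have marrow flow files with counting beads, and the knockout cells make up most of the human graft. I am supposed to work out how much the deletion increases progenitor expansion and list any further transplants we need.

Two grafts in one marrow draw on the same limited niches and growth factors, so either can change how well the other grows. The knockout could dominate by expanding more, by suppressing its partner, or both. Percentages of the human graft sum to 100 and cannot tell me which happened.

The main thing I need is to see those unedited reference cells beside a normal competitor. I will request two concurrent groups, knockout plus reference and control-edited plus reference. They must share the cord pool, reference preparation, label arrangement, ratio, dose and conditioning. I will split the mice about evenly, because the comparisons I care about are between animals and will be noisier than paired ones.

Using the beads, I will obtain absolute progenitor numbers and plot all four populations. On a log scale, I will call their means M for knockout, Rm for its partner, W for control-edited and Rw for its partner.

Then I need three estimates with confidence intervals, with mice as replicates and transplant experiments as blocks. M − W is the knockout's change under competition, which is what I was asked for. Rm − Rw is the change in its neighbors. (M − Rm) − (W − Rw) is the corrected competitive gap. That last number is tempting, but it equals the first minus the second, so a loss of neighbors would still look like a knockout gain.

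I will check that W resembles Rw and that any reference shift recurs. A nonsignificant shift is not enough to call the reference stable, since its interval must exclude a meaningful share of the gap. A higher knockout fraction would test whether the shift grows, and unmixed grafts would test whether the phenotype requires competitors.

The evidence I know for this concerns one receptor in mouse B cells, so I cannot assume a size or direction here. For now, I will write only that the knockout outcompetes co-transplanted unedited cells.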